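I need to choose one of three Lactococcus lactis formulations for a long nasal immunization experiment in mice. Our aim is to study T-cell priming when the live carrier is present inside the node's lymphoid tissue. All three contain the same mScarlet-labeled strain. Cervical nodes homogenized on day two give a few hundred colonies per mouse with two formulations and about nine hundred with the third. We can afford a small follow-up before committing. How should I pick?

Most people would take the formulation with the most colonies. However, bacteria caught on the capsule and in attached lymphatics can supply hundreds to a thousand colonies with almost no entry, and trimming is unlikely to remove them all. Your apparent winner may simply drain best. That range rests on limited evidence, so establish location for your own carrier before ranking.

1. Assign separate mice to plating and imaging for each formulation. Keep the capsule and adjacent tissue on imaging nodes.
2. Fix in 4% paraformaldehyde, then move to 30% sucrose, each for 24 hours at 4°C. Embed, freeze and cut 10 µm longitudinal sections at several depths.
3. Plan coverage from your colony counts. Imaging a fraction f of tissue holding N bacteria gives about N × f sightings. With 300 bacteria and 1% coverage, expect only three. The chance of none is exp(−N × f), here about 5%, and clustering raises it. You may need the whole node.
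4. Stain B220, CD3 and nuclei, using DAPI and antibody colors distinct from mScarlet.
5. Tile entire sections at about 40×, margins included. Assign every intact bacterium to surrounding tissue, capsule or subcapsular sinus, B-cell zone, or T-cell zone. Report each mouse's counts and the fraction in the last two compartments. This step matters most.
6. Check background in mice given unlabeled bacteria, and check reporter retention in colonies grown without selection. An antibacterial antibody can confirm identity but also labels debris. Optional CD11c staining can suggest dendritic cell carriage without proving it.

Choose the formulation that combines positive cultures with consistently more bacteria in the lymphocyte zones, allowing for the amount of tissue imaged. If all remain peripheral, none has demonstrated the delivery you need. Fluorescence cannot prove that a particular cell is alive, and your ranking applies only to day two.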